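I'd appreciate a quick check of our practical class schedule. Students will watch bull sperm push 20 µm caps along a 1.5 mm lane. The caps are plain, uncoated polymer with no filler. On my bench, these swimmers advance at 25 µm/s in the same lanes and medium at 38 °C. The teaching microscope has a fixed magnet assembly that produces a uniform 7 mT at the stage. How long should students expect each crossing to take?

Plan on about 60 seconds, from 1,500 µm divided by 25 µm/s.

I would expect a shorter time if your caps carried iron. A field of that size would then hold them in alignment, and sperm restrained that way can swim over half again as fast, apparently through an altered tail waveform. Plain polymer feels no meaningful torque at 7 mT, so the heads are held just as they were on your bench. Keep the stage at 38 °C, print your existing speed in the handout, and leave the usual slack for slower cells.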